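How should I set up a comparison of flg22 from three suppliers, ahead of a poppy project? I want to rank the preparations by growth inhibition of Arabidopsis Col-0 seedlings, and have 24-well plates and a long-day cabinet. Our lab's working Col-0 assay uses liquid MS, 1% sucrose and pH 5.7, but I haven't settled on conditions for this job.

**Best answer**

Whenever a comparison inherits a recipe, ask whether it suits the living material, since unsuitable conditions can conceal a real response. Cool-adapted fat cells, for example, can lose their lead in maximal respiration when measured at the conventional 37°C.

That trap needs subjects whose requirements differ from those the recipe serves. Poppy is one: 1% sucrose can hide its flg22 growth inhibition, so it calls for sugar-free treatment medium and a sucrose pilot. But every seedling in this comparison is Col-0, which responds in sucrose and for which your assay already works.

Use your usual medium unchanged. Run the same dilution series of each preparation alongside water controls, weigh at least eight seedlings per treatment after your normal interval, and repeat independently. Then rank the suppliers by percentage inhibition across the series.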